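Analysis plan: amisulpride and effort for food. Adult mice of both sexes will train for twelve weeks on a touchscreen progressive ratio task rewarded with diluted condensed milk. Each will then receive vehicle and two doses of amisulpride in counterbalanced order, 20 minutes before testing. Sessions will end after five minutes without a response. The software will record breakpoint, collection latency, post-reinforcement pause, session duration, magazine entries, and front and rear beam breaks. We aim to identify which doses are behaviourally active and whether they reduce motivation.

Predictions. Task performance and spontaneous activity will be separate primary outcomes. Amisulpride enters the brain poorly, so exposure at this delay may be marginal. In that case, we expect beam-break rates to decline while breakpoint and latencies remain stable. Judging doses by breakpoint alone could misclassify an active one, because practised, cued responses can resist blockade that suppresses other movement. Collection latency shares this weakness and will not suffice as a motor control.

Calculation. Front, rear and magazine counts will each be divided by session minutes, since mice that persist longer accumulate more counts. Each outcome will enter a mixed model with dose, sex and test order as fixed effects and mouse as a random effect. Activity will be analysed whatever the breakpoint result, with confidence intervals reported.

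Decisions. Lower activity with a preserved breakpoint will identify an active dose and trigger a pilot at 40 minutes before any escalation. A lower breakpoint with activity reduced only beside the screen will suggest diminished task engagement. Reductions at the front, rear and magazine together will suggest general motor suppression, preventing a purely motivational interpretation.

Confirmation. We will check conclusions with raclopride, which also blocks D2 and D3 receptors. It will have its own vehicle sessions, because baseline differences between experiments can rival a drug effect. Sample size will allow for modest breakpoint reductions of roughly a fifth. Lever tasks often yield larger suppression and will not supply our estimates.

Limits. Support for these predictions is sparse and comes from male mice, so we will also plot each sex separately. We will assess relative sensitivity at every dose and delay, and establish it again if we shorten training, increase response effort or change drug class. This design cannot show that training causes any resistance, or that reduced activity originates in the brain.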